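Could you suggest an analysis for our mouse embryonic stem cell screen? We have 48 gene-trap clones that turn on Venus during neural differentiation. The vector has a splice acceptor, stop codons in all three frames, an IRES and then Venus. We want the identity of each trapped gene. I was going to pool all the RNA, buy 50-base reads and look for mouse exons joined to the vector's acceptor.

Build your search around Venus itself. A clone can glow even when splicing passes over your acceptor and uses a cryptic one beside the reporter. The junction you planned to find would then be rare or missing. Support for this comes from a single insect construct, so let your reads settle it for this vector.

1. Use small pools and paired reads of around 150 bases. Each informative read must span some Venus, any retained vector and enough mouse sequence to map.
2. Search both orientations for the first bases of Venus, choosing a string absent from the mouse genome and any other marker. Keep pairs whose mate also matches Venus.
3. Walk upstream until agreement with the vector stops. Clip the vector portion and align the rest.
4. Accept junctions that join a mouse donor to a position just after a vector AG, and see whether independent clones share that position.
5. Verify each insertion's location and orientation by genomic flanking PCR.

If the stop codons and IRES are spliced out, Venus translation may depend on the host reading frame, so check that too.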